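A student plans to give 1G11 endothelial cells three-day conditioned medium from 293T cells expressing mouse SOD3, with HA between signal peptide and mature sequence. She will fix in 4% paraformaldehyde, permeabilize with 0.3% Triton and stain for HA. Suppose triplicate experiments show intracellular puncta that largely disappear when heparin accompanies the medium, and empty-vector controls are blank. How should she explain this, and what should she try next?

The 1G11 cells make no tagged protein, and empty-vector medium gives no staining, so the puncta represent HA-SOD3 acquired from the medium. The tag sits after the signal peptide, so it survives secretion and leaves the positively charged C-terminal heparin-binding domain free. That domain normally attaches SOD3 to cell-surface heparan sulfate. Soluble heparin competes for it, keeping the enzyme in solution and preventing the binding that precedes uptake. Intracellular puncta are what delivery to endosomes would produce.

Competition implicates the heparin-binding site, but identifying the cellular partner requires altering the cell surface, and identifying the compartment requires markers.

She should propose that endothelial cells bind secreted SOD3, most likely through heparan sulfate proteoglycans, and endocytose it. Next she should pretreat the cells with heparinase and, separately, supply an equal amount of SOD3 lacking its heparin-binding tail. Both should sharply reduce the puncta. A confocal time course with EEA1 and LAMP1 would then show whether the enzyme passes through early endosomes to lysosomes.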